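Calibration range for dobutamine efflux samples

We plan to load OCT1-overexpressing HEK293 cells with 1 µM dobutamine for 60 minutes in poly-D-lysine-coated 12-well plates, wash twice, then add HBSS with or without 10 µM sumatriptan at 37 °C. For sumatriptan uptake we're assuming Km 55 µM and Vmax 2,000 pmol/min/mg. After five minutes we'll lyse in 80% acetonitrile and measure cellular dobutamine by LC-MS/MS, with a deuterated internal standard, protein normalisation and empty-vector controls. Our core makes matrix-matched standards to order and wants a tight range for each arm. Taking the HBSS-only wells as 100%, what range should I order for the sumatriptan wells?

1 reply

The tempting prediction is counterflow: sumatriptan rides in, returns the carrier to its inward-facing state sooner, and dobutamine leaves faster, putting those wells below 100%. But 10 µM against a Km of 55 µM drives OCT1 at only about 15% of capacity, and the empty carrier can reorient unaided, so I'd expect only a modest push. Blocking recapture of released dobutamine also points downwards, but is weak at that occupancy.

Now follow the sumatriptan inside. Your constants give 2,000 × 10/65, or roughly 310 pmol/min/mg. Assuming about 5 µL of cell water per mg, that is 60 µM after one minute and nominally 300 µM after five. Uptake will slow before then, but membrane potential supports concentrating a cation, and sumatriptan leaks out poorly. For most of the incubation, the cytosolic face of OCT1 could therefore see 100 µM or more, competing with dobutamine for the way out. The inward-facing affinity needn't match your Km, but unless it is far weaker, efflux should slow and those wells should retain more.

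How much more depends on what you measure, which is the drug left behind. Even a complete block can only preserve the starting load. If HBSS-only wells lose a third, the ceiling is 150%, and if they lose 60%, it is 250%. Dobutamine that is membrane-bound, trapped in lysosomes or leaving passively pulls the ratio towards 100%. Catechol oxidation and methylation should affect both arms similarly, and your deuterated standard should handle any ion suppression from sumatriptan, so neither shifts the range.

I'd order 70% to 250% of the HBSS-only level, expecting readings around 120% to 170%. I'm fairly confident of the direction, perhaps three chances in four, and less so of the size. The bottom standard leaves room for mild counterflow if I'm wrong. As one precaution, keep some lysate from each well, so anything above the top standard can be diluted in blank matrix and rerun.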